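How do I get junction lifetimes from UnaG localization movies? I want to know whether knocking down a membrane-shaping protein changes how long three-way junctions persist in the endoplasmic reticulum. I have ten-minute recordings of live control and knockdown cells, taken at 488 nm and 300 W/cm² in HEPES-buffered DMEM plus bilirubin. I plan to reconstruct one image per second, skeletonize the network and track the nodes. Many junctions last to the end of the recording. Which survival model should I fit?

Reacquire with an oxygen scavenger before fitting anything. Your medium is air-equilibrated, and prolonged light at that intensity freezes unprotected cells, so those lasting junctions may reflect damage. UnaG also switches off about five times faster in air, and missed dim events create gaps that resemble junction loss. No survival model repairs either error.

You might expect oxygen removal to stop the blinking or suffocate the cells. With bilirubin present, however, blinking continues with more photons per event, and the buffer protects against the light, probably by reducing reactive oxygen species.

1. Start from phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES, pH 8. The strong buffer handles acid from the scavenger.
2. Right before each recording, mix in 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Skip thiols, ascorbate and ultraviolet activation.
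3. Record both groups in a large volume at about 300 W/cm² for no more than 15 minutes, then switch back to growth medium.
4. Set density with bilirubin and light. The fraction lit is k_on/(k_on + k_off), where k_on ≈ 0.12 × µM bilirubin and k_off ≈ 0.02 × W/cm², both per second. That gives about 0.6% here. Cut bilirubin first if it is too crowded.
5. Use high-density analysis for your one-second images. Fast frames collect fewer than the roughly 1,200 photons available above 150 ms, so precision will suffer. Counts normally drop by about half and stabilize, so check that node detection tolerates this.
6. Confirm that events are brighter than without scavenger. Watch illuminated and unilluminated cells from both groups for several hours, scoring internal motion alongside shape and viability stain, because arrested cells can appear intact.
7. Now build Kaplan–Meier curves, censoring junctions still present at the end and treating cells as replicates.

Protection is only established for Cos7 under epi-illumination, so validate it for your cells and any higher dose or longer follow-up. Living cells aren't necessarily normal, and this buffer may be unsuitable if your protein's role depends on oxygen.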